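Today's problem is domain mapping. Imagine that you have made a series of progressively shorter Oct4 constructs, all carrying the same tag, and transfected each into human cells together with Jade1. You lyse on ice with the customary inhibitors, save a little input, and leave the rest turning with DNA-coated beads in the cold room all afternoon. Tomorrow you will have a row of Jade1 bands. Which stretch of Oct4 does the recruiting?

Those bands are produced by an afternoon of binding in a mixture that still contains working enzymes. Your customary inhibitors largely spare the proteasome, and trimming Oct4's N-terminus can leave it vulnerable even at four degrees. Lose the bait and you lose its Jade1, so a dispensable region looks essential. Your saved input looks fine, because you took it before the damage.

So put fresh MG-132 into every tube along with the cocktail, at twenty micrograms per milliliter, and hold that concentration throughout binding. We do not know the minimum dose or the typical loss, as the evidence is slight. Check for yourselves, with drug and with solvent alone, by blotting the whole mixture, beads and all, at both ends of the incubation. You want last divided by first to be about one.

Two other things shape your bands. One is the DNA: choose MORE, which binds Oct4 dimers and recruits Jade1 better than the simple octamer. The other is supply. Full-length Oct4 can lower co-expressed Jade1, flattering a truncation. Divide bound Jade1 by input Jade1, subtract the Jade1-only control's ratio, and compare lanes with similar amounts of recovered bait.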